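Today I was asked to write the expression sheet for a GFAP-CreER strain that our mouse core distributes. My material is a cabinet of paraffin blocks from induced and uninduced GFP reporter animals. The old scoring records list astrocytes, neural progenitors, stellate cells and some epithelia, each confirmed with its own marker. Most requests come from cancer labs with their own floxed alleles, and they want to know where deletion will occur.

Records like these come from staining for the cells a promoter is expected to reach. Nobody tested for endothelium, so a green cell on a vessel could easily have been logged as glial.

Our users need that gap closed. A GFAP-CreER driver can recombine in a small minority of cutaneous endothelial cells. Removing Pten and Trp53 does not expose them, whereas removing Ptpn12 as well makes angiosarcoma almost fully penetrant. That knowledge rests on a single line, but our blocks let me check this one.

I'll recut everything for GFP and CD31, including blocks marked negative. Head, limb and perianal skin come first, and I'll request fresh tissue if skin or mediastinum is missing. I'll work from vessel to reporter, confirm overlap by confocal imaging with ERG, and identify lymphatics with PROX1.

The sheet will give double-positive cells over total endothelial cells by site, sampled across animals. Zero counts will carry their approximate 95% upper limit, 3/N for N cells. I'll also state the background and induction regimen, since users who change either should measure again.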